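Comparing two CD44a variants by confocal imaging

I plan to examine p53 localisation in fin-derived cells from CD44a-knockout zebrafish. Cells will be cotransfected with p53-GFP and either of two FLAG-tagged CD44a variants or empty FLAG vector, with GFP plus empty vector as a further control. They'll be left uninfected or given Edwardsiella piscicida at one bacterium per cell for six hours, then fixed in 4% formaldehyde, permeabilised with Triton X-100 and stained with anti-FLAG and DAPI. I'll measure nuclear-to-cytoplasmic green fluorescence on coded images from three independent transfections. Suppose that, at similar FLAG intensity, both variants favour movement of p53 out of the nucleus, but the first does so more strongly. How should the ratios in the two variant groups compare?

The ratio has nuclear fluorescence on top and cytoplasmic fluorescence underneath. Moving p53-GFP out of the nucleus reduces the first and increases the second, so a stronger effect gives a smaller number. Similar FLAG intensity means that the difference is not simply due to having more of one variant.

One might wonder whether overexpression or the GFP tag changes how p53 travels. Either could shift its baseline distribution, but p53 is already too large to diffuse freely through nuclear pores, and GFP fusions generally retain its signal-dependent import and export. More importantly, both variant groups and the empty-vector group carry the same fusion. To reverse the ranking, the tag would have to favour one variant's action over the other's, and nothing here suggests that. The comparison therefore stands.

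Calculate background-subtracted ratios in FLAG-positive cells, using DAPI to outline nuclei, and compare groups within the same infection condition, treating the three transfections as the replicates. Free GFP should remain spread through both compartments. Neither variant needs to push the ratio below one, since p53 can shift outwards while remaining mostly nuclear.

The first variant should give the lower nuclear-to-cytoplasmic ratio, and both should fall below the p53-GFP plus empty-vector control. From lowest to highest, the expected order is first variant, second variant, empty vector.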